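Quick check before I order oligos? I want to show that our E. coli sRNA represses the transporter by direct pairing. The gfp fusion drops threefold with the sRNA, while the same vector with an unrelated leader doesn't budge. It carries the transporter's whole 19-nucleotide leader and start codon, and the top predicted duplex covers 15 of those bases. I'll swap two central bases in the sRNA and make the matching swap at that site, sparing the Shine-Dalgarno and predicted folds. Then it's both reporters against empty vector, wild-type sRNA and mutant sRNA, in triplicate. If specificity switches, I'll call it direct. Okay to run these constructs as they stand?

My first doubt is whether two changes can break a duplex this long. Replacing two central pairs with mismatches removes three stacking interactions and opens an internal loop, costing perhaps 5 to 8 kcal/mol. At 37 °C, each 1.4 kcal/mol is about tenfold in affinity, so that is a large penalty, and it leaves two helices of only six or seven pairs. A threefold effect doesn't suggest enormous spare binding capacity. I would expect a clear loss of repression, provided the swaps make true mismatches rather than GU wobbles.

Could the sRNA really be pairing somewhere else? The unrelated leader doesn't respond, which argues against an effect on gfp, plasmid copy number or general expression. The predicted duplex occupies 15 of only about 22 target bases, so there is little room for a separate site, and central changes would probably hit an alternative register too.

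The short leader does mean that any substitution lies near the ribosome binding site and could shift basal translation severalfold. But the Shine-Dalgarno and predicted folds are spared, and each reporter has its own empty-vector reference. A changed baseline therefore cancels unless fluorescence falls close to background.

The mutant sRNA might be unstable, but repression of the matching reporter would itself show that it is functional. An indirect regulator acting on this leader would also be very unlikely to produce a reciprocal switch. With typical scatter of 10 to 20 percent, biological triplicates should comfortably separate threefold repression from none.

None of these concerns looks large enough to justify a redesign, so I would order the oligos and run the six combinations as they stand. I think a readable switch is likely, and if both matched pairs repress while both mismatched pairs lose much of that repression, calling it direct pairing is justified.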